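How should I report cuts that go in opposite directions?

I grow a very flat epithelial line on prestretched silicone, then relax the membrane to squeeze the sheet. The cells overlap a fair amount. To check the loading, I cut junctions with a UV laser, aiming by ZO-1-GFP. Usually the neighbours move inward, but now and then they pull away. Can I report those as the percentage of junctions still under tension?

Accepted answer: Not yet, because you may be shooting nuclei. Overlapping cells can tuck them under junctions, where ZO-1 won't show them. Nuclear hits correlate with outward movement in the otherwise inward-moving fly amnioserosa. That's just one tissue, so test yours.

Add H2B-mCherry and collect a stack on either side of each shot. Aim some shots over nuclei and the rest farther from any nucleus than your laser damage reaches. Have someone score hits without seeing the motion, then tabulate hits against direction. Tension becomes plausible if clean cuts still open. Meanwhile, call those cases unexplained and possibly artefactual.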